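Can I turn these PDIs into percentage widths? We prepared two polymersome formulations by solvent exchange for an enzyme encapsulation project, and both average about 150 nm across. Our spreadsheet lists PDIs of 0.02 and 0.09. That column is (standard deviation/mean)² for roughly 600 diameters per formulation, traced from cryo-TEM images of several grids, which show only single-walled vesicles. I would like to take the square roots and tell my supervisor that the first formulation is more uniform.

Taking √PDI and favoring the smaller value is the usual move, and it can mislead when the index comes from dynamic light scattering. That instrument infers PDI from a faint bend in a correlation decay dominated by the strongest scatterers. A value under 0.1 can then conceal a broad or mixed population, and similar batches can come out in the wrong order.

Your column, however, was calculated from individually measured diameters. Its square root is the relative standard deviation by definition, so go ahead. You get √0.02 ≈ 14% for the first formulation and √0.09 = 30% for the second. The first is relatively narrow and the second is broad.

Several hundred vesicles apiece is ample for a difference that large. Cryo-TEM also avoids deformation from drying, and you have already seen which shapes are present, so this comparison needs no additional X-ray measurement.

Give your supervisor each mean, percentage spread and count, calculated from the unrounded values. Include the column's definition so that nobody mistakes it for a light scattering result.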